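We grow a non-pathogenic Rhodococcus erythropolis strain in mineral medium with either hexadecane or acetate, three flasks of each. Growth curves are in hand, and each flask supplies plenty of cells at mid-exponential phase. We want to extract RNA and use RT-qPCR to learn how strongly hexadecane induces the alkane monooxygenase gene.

A transcript contributes to the signal only if it leaves the cell and survives purification. Here it sits behind peptidoglycan coated with waxy mycolic acids. Beating with steel beads seems the natural answer, but usually gives either no RNA or broken RNA, probably through shearing.

The wall should therefore be digested. Lysozyme cuts peptidoglycan, although a brief, dilute treatment can fail. One untested explanation is that negatively charged surface polymers capture the positively charged enzyme. Whatever the cause, a large excess works.

Resuspend about 10 mg of drained cells in 100 µL of **40 mg/mL lysozyme for one hour at 37 °C**, without detergent. Add a silica column kit's lysis buffer and complete its protocol. This nearly always gives intact RNA, whereas finishing with TRIzol generally fails. Treat with DNase, include controls without reverse transcriptase, and check for distinct 23S and 16S gel bands.

Strong induction remains detectable, but transcript drift during that hour is unmeasured. If the response is small, compare against cells stabilized at harvest.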